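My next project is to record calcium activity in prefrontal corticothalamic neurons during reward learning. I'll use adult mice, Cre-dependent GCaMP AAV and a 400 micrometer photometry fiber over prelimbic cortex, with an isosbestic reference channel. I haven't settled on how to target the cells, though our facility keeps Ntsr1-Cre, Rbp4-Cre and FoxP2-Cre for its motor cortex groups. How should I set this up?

Movement artifact is the familiar worry in photometry, and your reference channel gives you a way to correct it.

The harder problem is choosing a selective tool on the strength of its use in another region. Its selectivity may not travel, and a pooled signal gives no sign of which cells produced it. Motor cortex experience would point you to Ntsr1-Cre, but your fiber might then collect reward responses from accumbens-projecting neurons, which you would report as corticothalamic.

In prefrontal cortex, that driver labels mainly layer 6 corticothalamic cells in some hands (a line listed as GN209), and sparse layer 5a cells with heavy accumbens projections in others (GN220). Whether the founder accounts for these mixed results remains untested. Rbp4-Cre labels layer 5 and some layer 2/3, so I'd begin with FoxP2-Cre. It labels mainly layer 6, although it includes some layer 5 and sends axons to the ventral tegmental area too.

These patterns come from few animals, so test your candidate before implanting fibers. Confirm the exact line, inject a few mice, and immunostain GCaMP with a GFP antibody. Counterstain the layers with calbindin, Ctip2 and FoxP2, and examine both accumbens and thalamus. Add a retrograde tracer in mediodorsal thalamus, and proceed if the GCaMP cells sit mainly in layer 6 and overlap well with the traced population.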